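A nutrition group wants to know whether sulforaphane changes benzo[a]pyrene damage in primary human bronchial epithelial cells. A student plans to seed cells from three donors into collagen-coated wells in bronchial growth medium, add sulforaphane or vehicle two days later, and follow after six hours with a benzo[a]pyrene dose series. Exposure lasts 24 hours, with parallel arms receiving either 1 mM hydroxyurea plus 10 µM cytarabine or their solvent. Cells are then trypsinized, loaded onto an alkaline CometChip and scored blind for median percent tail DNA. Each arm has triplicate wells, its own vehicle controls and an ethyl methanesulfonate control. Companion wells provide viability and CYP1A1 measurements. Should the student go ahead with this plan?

Benzo[a]pyrene has to pass through several steps before it can appear as a comet. It must be oxidized to reactive metabolites, escape conjugation and bind DNA, and even then its main bulky adducts are poorly detected by the alkaline assay. Excision repair converts them into gaps that normally close quickly. Hydroxyurea and cytarabine hold those gaps open, so the plan already addresses the likeliest cause of a false negative. Some gaps could close during trypsinization and loading, but cytarabine-blocked ends should reseal slowly, and handling is shared across treatments.

Some compound will be lost to plastic or collagen, which should affect sulforaphane and vehicle wells alike. Primary cells may also activate it weakly, with considerable variation between donors. The CYP1A1 measurements and the dose series would expose that risk, since a donor with no response to benzo[a]pyrene alone offers no evidence about protection. Sulforaphane may reduce activation or divert metabolites into conjugates, but either would be part of the effect under study.

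The inhibitors can also stall replication and raise tail DNA in dividing cells, and sulforaphane could alter that background by slowing growth. Each arm's own vehicle controls allow this to be seen, while the median limits the influence of a replicating minority. Viability wells flag breaks associated with dying cells, and ethyl methanesulfonate confirms that the chip detects damage. Because trapped gaps reflect both adduct formation and repair incision, a difference will not by itself establish a mechanism, but the group's question does not require one.

The student should go ahead as planned. The size and direction of any sulforaphane effect are uncertain, but the existing controls make a seriously misleading result unlikely.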